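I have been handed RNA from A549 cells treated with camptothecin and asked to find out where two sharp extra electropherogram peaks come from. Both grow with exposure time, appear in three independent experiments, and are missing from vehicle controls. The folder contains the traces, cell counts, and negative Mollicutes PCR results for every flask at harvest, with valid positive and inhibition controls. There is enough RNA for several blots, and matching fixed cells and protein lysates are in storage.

Chemotherapy usually gives diffuse rRNA fragments in clean cells, and Mycoplasma infection can turn them into a few sharp bands. That is a concern when the cultures behind the traces are infected or untested. Here, every flask was negative at harvest in a controlled PCR for Mollicutes, the group that includes Mycoplasma. I can therefore treat these peaks as candidate products of specific cleavage and get on with locating them.

I'll estimate their sizes from the ladder, then run treated and vehicle RNA on a northern blot with probes for the two ends of 28S. If a fragment carries one end, its length tells me roughly where the cut lies. If neither probe binds, I'll try internal 28S probes and then 18S. Primer extension can then locate any new 5′ ends.

Apoptosis is a plausible source of discrete fragments with this drug, so I'll measure sub-G1 DNA in the fixed cells and caspase cleavage in the lysates. Naming a nuclease would take further evidence. The first job is to order the probes.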